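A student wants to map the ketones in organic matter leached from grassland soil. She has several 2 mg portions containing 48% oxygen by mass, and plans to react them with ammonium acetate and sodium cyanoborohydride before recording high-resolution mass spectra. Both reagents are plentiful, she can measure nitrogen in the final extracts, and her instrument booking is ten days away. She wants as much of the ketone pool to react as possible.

Begin at 10 equivalents of ammonium acetate and 2 of cyanoborohydride per sample oxygen, bracket that dose, and seek further conversion through time.

Question 1: How much should she weigh out?

Each portion contains 2 × 0.48 / 16 = 0.06 mmol of oxygen. She therefore needs 46 mg of ammonium acetate, followed after 30 minutes by 7.5 mg of cyanoborohydride.

Question 2: Why not use five times more to be certain?

Labeling can drop by roughly half at that excess, leaving spectra much like those from too little reagent. Nobody knows why, and soil material may behave differently from the river material behind this advice. She should include one-fifth and fivefold doses, with reagent-free controls, and pick the dose at which nitrogen-containing signal and extracted nitrogen are both highest.

Question 3: What would waiting a week achieve?

At a good dose, conversion might rise from about a third after two days to about half. She should expect poorer carbon recovery and only modestly more ketone-bearing ions, and her estimate remains an approximate lower bound.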